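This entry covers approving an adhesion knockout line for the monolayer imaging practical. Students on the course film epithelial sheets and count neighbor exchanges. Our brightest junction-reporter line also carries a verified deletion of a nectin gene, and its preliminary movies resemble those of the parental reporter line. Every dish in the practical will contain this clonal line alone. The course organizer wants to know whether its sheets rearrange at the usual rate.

1. Match the test to the intended use. Normal behavior after uniform loss can mislead when you are asking whether an adhesion protein has any role, because it may act through differences between adjacent cells. That question needs mosaics. Here every cell in every dish will have the same deletion, so comparing pure cultures measures exactly what the organizer needs.
2. Plate knockout and parental cells separately at equal density, and film them at the same time after confluence. Crowding strongly affects rearrangement, making this the main thing to control.
3. Use the course's frame interval and movie length, since sampling changes how many exchanges are detected.
4. With file names concealed, count completed exchanges and divide by cell number and hours filmed. This makes different fields comparable.
5. Repeat on independent plating days, because fields within a dish are not independent replicates.
6. Approve the line if the confidence interval for the difference lies within a tolerance agreed beforehand. Record that pure knockout sheets rearrange at the usual rate. No mixed cultures are needed.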